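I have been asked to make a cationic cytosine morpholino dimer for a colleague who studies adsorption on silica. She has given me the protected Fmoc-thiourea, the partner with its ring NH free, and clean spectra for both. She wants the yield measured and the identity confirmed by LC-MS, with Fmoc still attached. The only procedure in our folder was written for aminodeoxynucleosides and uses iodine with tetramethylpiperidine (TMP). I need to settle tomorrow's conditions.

What matters most is that my nucleophile is a secondary amine, whereas the folder's procedure was meant for primary ones. Iodine and base will generate a carbodiimide, and TMP, itself a secondary amine, will take a share of it despite those four methyl groups. Its adducts would be my chief impurities. Using less would still leave a competitor present.

I will use N-ethylmorpholine (NEM), which is tertiary and gives no stable guanidine. I should use plenty, because a large excess raises the yield without stripping Fmoc.

As a starting point, I will dissolve 0.11 mmol of amine in 2–4 mL of dry dichloromethane, add 0.12 mmol of iodine and 1–2 mmol of NEM, and finish with 0.10 mmol of thiourea. I will stir at room temperature, sampling at 15, 30 and 60 minutes for the neutral mass of thiourea + amine − 33.99 Da. Once the thiourea is gone, I will evaporate, extract with ethyl acetate, wash with thiosulfate, purify and weigh.

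The precedent covers only thymine and adenine, so cytosine gets small pilots first, at 5, 10 and 20 equivalents of NEM.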